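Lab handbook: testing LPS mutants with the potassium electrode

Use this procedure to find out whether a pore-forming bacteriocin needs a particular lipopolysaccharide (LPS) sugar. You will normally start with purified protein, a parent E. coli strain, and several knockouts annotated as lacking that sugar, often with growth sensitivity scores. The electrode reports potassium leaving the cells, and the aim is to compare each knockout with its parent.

The annotation "lacking that sugar" can cover two different defects. A transferase deletion prevents attachment, but a precursor-supply deletion may leave some receptor. Because a cell carries about a million LPS molecules, a small remainder could be ample for a low dose.

1. **Sort the genes into backbone transferases, branch modifiers and precursor suppliers.** They are not interchangeable. With colicin N, the supply mutant galU releases potassium almost like wild type, while the transferase mutant waaG stays flat.

2. **Choose negative controls from transferases acting at or before the sugar.** Prefer strains resistant by both growth and efflux. For colicin N, waaF is safest, and waaG suits short runs. Regard supply and branch mutants as possible responders.

3. **Pilot every strain on the electrode at your intended dose and duration.** Growth scores can mislead either way, overstating or understating the efflux response. Calculate moles to add as molecules per cell × cell number ÷ Avogadro's number.

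4. **Suspend about five billion washed, mid-log cells in 6 ml at 37°C.** Avoid high salt, since 300 mM NaCl prevents colicin N binding to LPS in vitro.

5. **Allow about five minutes for potassium reaccumulation.** Cells need potassium to lose. Add bacteriocin a minute after the baseline stabilises, and record every five seconds.

6. **Zero traces at addition and subtract untreated drift.** This separates treatment from background leakage. Divide each mutant's corrected initial slope by the parent's, using at least three independent runs. A non-responder must match its untreated control.

7. **Investigate unexpected responders before declaring the sugar dispensable.** Run the matching transferase deletion and examine the LPS, because residual receptor must be measured.

These rankings rest on colicin N in K-12 at one low dose. Other supply mutants may be tight, which your pilot will help establish.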